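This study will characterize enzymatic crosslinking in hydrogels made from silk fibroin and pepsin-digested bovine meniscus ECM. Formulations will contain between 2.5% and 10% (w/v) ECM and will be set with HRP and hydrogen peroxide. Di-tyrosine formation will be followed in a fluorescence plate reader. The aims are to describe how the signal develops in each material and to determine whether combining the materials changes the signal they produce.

We will zero each ECM-only curve at the end of its initial dip, using wells that receive both HRP and peroxide. This ECM loses fluorescence for about ten minutes after the reagents are added, then gains slightly. The loss grows with peroxide dose. Neither a starting baseline nor a peroxide-free control captures it, and subtracting either can produce negative curves that obscure the gain.

The work will proceed as follows.

1. We will plate every blend, ECM alone at every concentration used, and silk alone at its concentration in the blends.

2. All wells will receive 10 U/mL HRP and 0.01% H2O2 at 37 °C. We will read them every 5 minutes for 180 minutes, exciting at 360 nm and collecting at 460 nm.

3. For ECM alone, the signal from the dip onward will be F(t) − F(bottom), where F(bottom) is the lowest reading of the early dip. The drop, F(first) − F(bottom), will be tabulated separately. This baseline has yet to be evaluated for accuracy against ordinary subtraction. It excludes crosslinking during the dip and does not correct any later loss.

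4. For silk and blends, the signal will be F(t) − F(first). Silk alone has no ECM background to lose. In blends, silk dominates the curve and could conceal a loss.

5. Additivity will be examined rather than assumed. At each time from the end of the dip, we will subtract the sum of the matching silk and ECM signals from the blend signal.

6. Because re-zeroing raises the sum, a shortfall no larger than the ECM drop will be described as compatible with a hidden dip. ECM-rich blends can finish slightly above the sum for unknown reasons, and we will not present that as proof of silk–ECM crosslinks.

For each formulation, we will report the blend curve, the component sum and the ECM drop together.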